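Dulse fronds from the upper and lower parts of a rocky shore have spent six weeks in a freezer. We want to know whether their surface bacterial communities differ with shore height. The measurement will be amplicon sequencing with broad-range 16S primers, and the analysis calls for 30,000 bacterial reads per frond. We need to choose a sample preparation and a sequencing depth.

Chloroplasts descend from bacteria and retain 16S genes. If an extract contains B bacterial and C chloroplast copies that amplify equally, the chloroplast read fraction is f = C/(B + C). Preparation must therefore raise B relative to C.

Swabbing raises both, because friction breaks algal cells. Plain buffer leaves B small. This points to chemical detachment: agitate 1.5–5 g of frond in sterile PBS plus 1% detergent–enzyme mix (BFR Peroxyvir) at 25 °C and 180 rpm for two hours.

Algal fragments sediment faster than bacteria, but only before lysis can we exploit that. Hence we discard what settles in 15 minutes at 300 × g, then collect what settles in 10 minutes at 10,000 × g and 4 °C. Bead beating can raise C again, so we choose a bead-free kit such as GeneJET Genomic.

Finally, N reads contain N(1 − f) bacterial reads, giving N = 30,000/(1 − f). If f were 0.4, we would need 50,000.

This reasoning does not guarantee unbiased abundances, and evidence across species is limited. Measure f on triplicate dulse pieces first.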